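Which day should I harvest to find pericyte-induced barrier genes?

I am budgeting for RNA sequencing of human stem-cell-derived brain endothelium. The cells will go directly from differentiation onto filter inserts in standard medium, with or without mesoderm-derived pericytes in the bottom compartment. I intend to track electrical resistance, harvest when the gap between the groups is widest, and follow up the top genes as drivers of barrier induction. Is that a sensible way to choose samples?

Check what produces the gap before you pay to sequence it. When fresh iPSC-derived brain endothelial cells are replated without the ROCK inhibitor Y-27632, their peak resistance drops by about half and starts sliding within days. Pericytes restore the peak. Use the inhibitor, and the monoculture stays tight for a week, with no detectable boost from pericytes.

My money is on the pericytes helping the cells get over a rough landing, in which case your list could be full of recovery genes. I'd place a smaller bet on drug and pericytes both tightening the layer until it can go no higher.

Run this pilot first.

1. Coat filters with collagen IV/fibronectin and draw all the endothelial cells from one pool.

2. Seed half with 10 µM Y-27632 and half without. It helps the cells attach and spread, including ones that have never been frozen.

3. Take the drug off at 24 hours. Put half of each set over pericytes, at one pericyte to five endothelial cells, and keep everything in endothelial medium.

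4. Stick with your bottom-compartment layout. The effect travels through the medium, and that many pericytes on the seeding surface, added first or together with the endothelium, cost about 90% of the resistance.

5. Read the four groups daily for a week. Trust the meter over the microscope here, because the weak controls are confluent and their junctions stain normally.

If pericytes still raise resistance in treated cells, sequence that pair around the time the curves separate. If they help only untreated cells, report the gain as dependent on plating. You could study that response deliberately, with a treated monoculture as your reference. Pericytes might also change transcripts without changing resistance, so try a small expression panel on all four groups before abandoning them.

For your stated aim, plate both sequencing groups with the inhibitor, and commit the budget only once the pilot shows a difference between them.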